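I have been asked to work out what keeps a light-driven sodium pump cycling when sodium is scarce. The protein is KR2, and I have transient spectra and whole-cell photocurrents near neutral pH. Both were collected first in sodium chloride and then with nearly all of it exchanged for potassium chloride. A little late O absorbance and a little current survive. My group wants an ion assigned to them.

What could be feeding the pump? Leftover sodium and protons come to mind, but potassium belongs on the list too. KR2 moves it weakly, which matters at around 100 mM. None of my files separates these candidates.

Above all, I need a potassium-free sample with identical residual sodium. I will pair 1 mM sodium plus potassium with 1 mM sodium plus N-methyl-D-glucamine, which is too bulky to be pumped, holding pH and ionic strength equal. Whatever potassium adds above that baseline is provisionally its contribution.

Then I will make the same swap in the patch pipette, since the pump loads from the cytoplasm. A substrate should raise the stationary current and speed its decay after the light goes off. I need this because O can grow or fade without transport changing. Losing O would not prove proton pumping, which I will test with intracellular pH from 6 to 9 and a proton pump control.

Published findings conflict, so I will verify the assignment by titrating potassium at constant sodium.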